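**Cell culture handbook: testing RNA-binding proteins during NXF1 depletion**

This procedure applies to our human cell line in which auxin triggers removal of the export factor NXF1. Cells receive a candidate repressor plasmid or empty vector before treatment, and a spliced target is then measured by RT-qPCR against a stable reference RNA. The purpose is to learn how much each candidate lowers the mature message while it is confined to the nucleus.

1. Check empty-vector cells after auxin treatment, because nuclear exosome degradation of trapped mRNA can conceal repression.
2. If the target collapses, also deplete EXOSC10, the human Rrp6, to protect retained RNA.
3. Harvest once old cytoplasmic message has mostly decayed but control signal remains ample, so a further drop is measurable.
4. Calculate 1 − (candidate/vector) from normalised spliced RNA in identically treated cells, so shared losses are not counted.
5. Verify that co-depletion restores the control and a known repressor lowers it. This approach is extrapolated from yeast, where laboratories' results conflict, and another nuclease may dominate.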